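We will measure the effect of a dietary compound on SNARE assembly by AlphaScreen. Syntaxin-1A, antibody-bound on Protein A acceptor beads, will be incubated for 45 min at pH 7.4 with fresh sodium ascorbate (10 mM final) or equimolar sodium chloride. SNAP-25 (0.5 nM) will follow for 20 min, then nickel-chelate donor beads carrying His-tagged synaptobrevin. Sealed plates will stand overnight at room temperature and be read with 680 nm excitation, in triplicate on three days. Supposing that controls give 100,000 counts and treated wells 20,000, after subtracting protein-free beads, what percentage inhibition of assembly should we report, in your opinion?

The arithmetic gives an 80% loss of signal, but equating that with lost assembly requires the beads to report equally well in both conditions. AlphaScreen depends on singlet oxygen diffusing from donor to acceptor during a lifetime of roughly 4 microseconds in water. Ascorbate reacts with singlet oxygen at roughly 10^8 per molar per second, so 10 mM would shorten that lifetime severalfold or more. This could produce the entire drop with every SNARE complex intact.

There is no wash, and overnight oxidation in a sealed plate cannot be relied on to remove that much ascorbate. Sodium chloride controls only for ionic strength, subtracting protein-free beads does not correct a proportional loss of signal, and replication will simply reproduce the interference.

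Add ascorbate to preassembled complexes just before reading, and test it on beads bridged directly by a His-tagged Fc protein. A similar drop would point to quenching. Then measure assembly independently, for example by immunoblotting for SDS-resistant complexes.

You should report no percentage inhibition of assembly from these data.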